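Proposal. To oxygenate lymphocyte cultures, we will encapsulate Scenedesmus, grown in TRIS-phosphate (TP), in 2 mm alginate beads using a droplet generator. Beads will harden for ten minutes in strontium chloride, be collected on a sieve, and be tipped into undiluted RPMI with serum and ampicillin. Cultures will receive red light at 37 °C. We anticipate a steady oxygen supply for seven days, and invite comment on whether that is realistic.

Review. My hesitation concerns the sieve step, which delivers cells from a manufacturing solution into an unfamiliar medium with nothing in between. Surviving a change of surroundings is a separate requirement from being able to live in the new ones, and failure to meet it can be invisible at first. Your beads could therefore start green and supply less oxygen each day. You would probably conclude that RPMI cannot support the alga, without having given it a fair test.

In printed alginate-methylcellulose, Scenedesmus can die within days of passing straight from strontium into a 3:1 blend of RPMI and TP. Soaking it in TP for five minutes first prevents the loss, but a quick wash offers little protection. No one has established why, and neither beads nor undiluted RPMI are covered by that finding, so I can promise neither the decline nor the rescue.

Before committing to seven days, compare directly transferred beads, soaked beads and beads kept in TP. Measure photosynthetic yield and dissolved oxygen on days one, four and seven. If the transfer is the obstacle, soaked beads should outperform unsoaked ones and approach the controls. Use TP itself, since plain buffer is untested: lower the sieve into it immediately after hardening, keep every bead submerged for five minutes, and only then move them to RPMI.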